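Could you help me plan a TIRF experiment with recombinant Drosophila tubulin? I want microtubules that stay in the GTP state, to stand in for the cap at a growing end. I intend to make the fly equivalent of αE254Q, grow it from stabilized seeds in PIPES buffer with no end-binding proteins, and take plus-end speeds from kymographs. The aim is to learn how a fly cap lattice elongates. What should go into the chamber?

Make the equivalent of αE254N too, and start with 20% Q and 80% N. In human α1B/βIII tubulin, Q alone grows about one and a half times as fast as wild type and nucleates nearly three times as fast, while this blend essentially restores both rates. Since you are changing species and omitting EB3, calibrate the ratio.

Grow the blend and matching fly wild type from seeds, each at 10 µM total tubulin in your buffer with 1 mM GTP. Compare speed and straightness. Assess decoration in a separate chamber containing 40 nM fluorescent EB3.

If growth is fast or curved, try less Q first. If it is slow, or EB3 binds in segments, try more. One way to pick the ratio is to measure speed at several Q fractions, f, fit v = v₀ + A(1 − exp(−kf)), and read off the fraction that gives wild-type speed.

Then compare nucleation and protofilament number, which you did not tune. If they differ from wild type, revisit the ratio. If they agree, use that blend for your elongation measurements.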